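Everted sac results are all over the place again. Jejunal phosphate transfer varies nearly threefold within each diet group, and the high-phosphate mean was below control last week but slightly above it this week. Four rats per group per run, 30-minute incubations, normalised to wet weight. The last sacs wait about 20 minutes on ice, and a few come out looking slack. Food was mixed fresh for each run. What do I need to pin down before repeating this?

Pin down sac viability and leaks first. The wait and slack sacs are the likeliest culprits, and with threefold scatter and four rats, the reversal could easily be noise.

1. Remove the wait. Process one rat at a time, alternate diets, and get sacs into oxygenated 37°C buffer within five minutes. Try 15 minutes' incubation, checking that transfer is linear.
2. Test every sac. Weigh it empty, filled and after incubation, and add phenol red outside to reveal leaks. Set exclusion limits beforehand. Healthy sacs in glucose buffer usually gain fluid.
3. Fix the position. Cut equal lengths at a measured distance from the ligament of Treitz, because transport varies along the gut. Normalise to length or dry weight, since swelling distorts wet weight.
4. Standardise feeding. Use one diet batch, assay its phosphorus, and keep fasting and kill times constant.
5. Check that you're measuring active transport. Use about 0.1 mM phosphate with tracer and a sodium-free comparison, as passive flux dominates at millimolar concentrations.

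Plot your existing values against time on ice, marking slack sacs. Then compare immediate and delayed adjacent sacs from two or three control rats, alternating positions. If fresh, intact duplicates agree within roughly 20%, repeat with about eight rats per group. Otherwise, switch to in situ loops or brush border vesicles.

If sound sacs still show higher transfer on high phosphate, check each diet's pH in a water slurry, since monobasic phosphate acidifies food and may alter uptake. That effect is uncertain and varies between labs, so test it against a pH-matched blend of monobasic and dibasic salts.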